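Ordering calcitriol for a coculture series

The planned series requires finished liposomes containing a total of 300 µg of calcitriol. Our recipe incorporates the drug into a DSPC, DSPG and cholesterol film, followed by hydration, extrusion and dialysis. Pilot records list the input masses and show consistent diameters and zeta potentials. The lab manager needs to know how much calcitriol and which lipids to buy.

1. Order DOPC to replace DSPC unless rigidity is essential. It raises calcitriol retention from about 2% to about 60%, whereas changing the charged lipid does not help.
2. Divide the drug required by the fraction retained. Budget 0.5 mg with DOPC or 15 mg with DSPC, because buying 300 µg for the current recipe would leave only about 6 µg.
3. Before ordering in bulk, assay a pilot by reversed-phase chromatography before extrusion and after dialysis, correcting for volume. These percentages are provisional, and diameter and charge cannot confirm them.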